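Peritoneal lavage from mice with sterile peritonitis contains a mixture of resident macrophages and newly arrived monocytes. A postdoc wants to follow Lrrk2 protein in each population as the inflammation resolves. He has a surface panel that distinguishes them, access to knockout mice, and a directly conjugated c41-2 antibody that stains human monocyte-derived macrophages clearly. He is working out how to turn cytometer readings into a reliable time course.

The design follows from what the detector collects. Some light comes from antibody bound to Lrrk2, and the rest comes from autofluorescence and stray antibody. Call the specific part S and the spread of the background w. Visibility depends on S/w. Subtracting a control removes the average background but leaves its spread.

With similar antibody binding, S scales with protein per cell. If human macrophages give a signal H, mouse macrophages, with about one-fifth as much protein, should give around H/5. For illustration, a human peak two background widths above its control would become a mouse peak displaced by only 0.4 widths. Changes over time would be smaller still. A wild-type versus knockout comparison could therefore look flat throughout, and another clone would have equally few molecules to bind.

Restoring S requires more protein, preferably under the gene's own regulation. BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter provide this, returning macrophage signal to approximately H. The procedure follows:

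1. Order these mice (JAX 012466) for measurement, with knockouts for every run and several nontransgenic littermates.

2. Label splenocyte surface markers, fix, permeabilize and test a dilution series of Alexa Fluor 647-conjugated c41-2. Select the dilution that best distinguishes transgenic from knockout live CD45-positive, CD11b-positive cells.

3. Interpret that pilot. Positive transgenics with negative littermates mean that native protein lies below detection, although it may be present. If both are negative, correct the staining.

4. At each time point, process identically treated transgenic and knockout lavages together, since inflammation can change background. Exclude Ly6G-positive neutrophils and retain monocytes with and without Ly6C.

5. Estimate S for every population as its transgenic median minus its knockout median, and plot S against time.

The fivefold ratio rests on limited culture data, so he should verify separation in lavage before starting the cohort. Any amplified stain for endogenous protein needs the same check against knockouts. His curves must be labeled as overexpression, which might itself affect resolution. For native levels, he should immunoblot sorted populations.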